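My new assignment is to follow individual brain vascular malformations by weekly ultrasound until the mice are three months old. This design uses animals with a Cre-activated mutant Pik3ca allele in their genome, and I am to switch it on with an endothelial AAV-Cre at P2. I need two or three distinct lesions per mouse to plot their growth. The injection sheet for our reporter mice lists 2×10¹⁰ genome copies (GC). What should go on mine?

That figure was chosen for coverage, and copying it risks crowded brains and early deaths. Even a large cut might fall short. In P5 Cdh5-CreERT2 mice given tamoxifen, AAV-PHP.V1-KRAS(G12D) makes dozens of lesions at 1×10⁹ GC, while just 3×10⁷ makes about two and allows adult survival. My gene, vector and age differ, so I need my own number. I will pilot from 2×10¹⁰ down to 1×10⁷ GC, follow survival for three months and count across whole brains. My sheet gets the dose that leaves most mice alive with two or three lesions.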